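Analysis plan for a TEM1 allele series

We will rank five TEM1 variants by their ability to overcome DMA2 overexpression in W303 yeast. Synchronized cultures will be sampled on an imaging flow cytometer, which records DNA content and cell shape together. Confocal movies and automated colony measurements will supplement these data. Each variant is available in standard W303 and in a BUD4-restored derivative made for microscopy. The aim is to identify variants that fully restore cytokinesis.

Design. Each variant will be analyzed in eight identically tagged genotypes, crossing variant presence, DMA2 overexpression and BUD4 allele (restored or natively truncated). Deletions of BUD4 are excluded because they independently permit septin clearance. Uninduced cultures will establish baseline health.

Rationale. With excess Dma2, TEM1-Q79L supports septin clearance and proliferation under both alleles, but DNA profiles show division only under the truncation. Using restored strains alone could therefore underrate variants, while merging assays across backgrounds could overrate them.

Outcomes. Four endpoints will remain separate:

- Septin removal is the fraction of filmed collars that split or clear.
- Constriction is the fraction of myosin rings that close.
- Division is the return of single 1C cells after G1 release, with 4C accumulation followed into cycle two.
- Growth is colony size on galactose.

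Interpretation. After verifying the unsuppressed defect, we will produce rankings within each background and then compare them. Full rescue requires recovery of all four endpoints with the same allele. Because the mechanism is unknown, BUD4 dependence will be estimated for every variant.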